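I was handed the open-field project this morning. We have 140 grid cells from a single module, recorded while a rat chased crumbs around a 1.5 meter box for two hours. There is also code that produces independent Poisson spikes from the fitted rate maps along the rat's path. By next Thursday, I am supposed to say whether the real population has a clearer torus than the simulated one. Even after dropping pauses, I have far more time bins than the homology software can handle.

My instinct is to thin both at random, but that would tilt the answer toward the model. Recordings largely lose their torus in random samples and show it in their most active vectors. Poisson cells do the opposite, probably because their busiest bins are flukes, whereas real ones mark reliable peaks of shared oscillations. I therefore need both rules in the main figure.

First, I will take two subsets of each dataset's movement bins: the 15,000 with the highest mean activity and 15,000 at random.

Second, I need a rhythmic control, since merely raising the model's rates won't close the gap. I will find our spike spectrum's peaks, probably near 4 and 8 Hz, sum cosines at those frequencies, rectify the sum, and scale it to average one. That single signal will multiply every cell's rate before I draw spikes. Under the two rules, this version should behave like the rat.

Third, all six subsets get six principal components, density-based reduction to 1,200 points, and persistent homology through H2.

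Fourth, I will score H1 and H2 separately with Γ = 1 − d(B/u(B), R/u(R)). B is the barcode, d is bottleneck distance, and u is the largest birth or death difference between any two bars. My question concerns clarity, so each barcode supplies its own reference R. I keep its top two H1 bars and top H2 bar, shrink the others to their dimension's minimum length, and stretch the second H1 bar to equal the first.

Fifth, both scores must beat my shuffles, and the longest H1 bar should die clearly after the longest H2 bar is born.

Finally, I will repeat over about 20 simulations and draws, because the effect's size is poorly established. On Thursday I will show all six conditions and state any reversal. A poor barcode under the unfavorable rule alone won't justify saying there is no torus.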